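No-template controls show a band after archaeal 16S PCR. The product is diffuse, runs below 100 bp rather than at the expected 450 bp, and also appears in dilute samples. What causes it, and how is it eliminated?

That is almost certainly primer dimer. With little or no template, primers anneal to each other and get extended, and degenerate archaeal primers are especially prone to it. Contaminating archaeal DNA would give a band at 450 bp.

Use a hot-start polymerase, set up on ice, and reduce each primer to about 0.2 µM. Then run an annealing gradient from your current temperature to about 6 °C higher, with a dilute positive and a no-template control at each step. Choose the highest temperature that still gives a good product, as going too high loses taxa with primer mismatches. Keep to about 30 to 35 cycles, and add more template from dilute samples if you can.

If the band persists, run some uncycled reaction mix beside it. An equally strong band there means you're seeing leftover primers. Otherwise, check the pair for complementary 3′ ends and consider another pair. For primers with sequencing tails, amplifying untailed first and adding tails in a short second PCR often helps.

A faint remaining dimer is harmless for gel screening, but remove it before sequencing because short products compete strongly. A 0.8× magnetic bead cleanup, repeated if necessary, will keep your 450 bp product, with gel extraction as the fallback.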